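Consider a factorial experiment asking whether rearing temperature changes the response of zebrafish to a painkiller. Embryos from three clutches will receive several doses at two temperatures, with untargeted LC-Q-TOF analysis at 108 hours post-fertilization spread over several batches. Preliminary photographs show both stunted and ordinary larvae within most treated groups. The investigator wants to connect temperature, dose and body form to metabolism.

Make the individual larva the unit of analysis. Pooling appears to secure signal, yet on a sensitive instrument one larva can provide as many quality-filtered features as ten. Pools also obscure whether warmth alters every animal or merely makes stunting more common.

1. Verify coverage locally, because findings are mixed among laboratories. Compare filtered features from one, two and ten larvae, and pool only if singles clearly lose coverage or required metabolites. Matching counts do not guarantee matching compounds or precision. Younger embryos, weaker instruments and scarce targets may need more material.
2. Select about three doses giving 1–20% lethality, allowing for severe sublethal effects such as failed hatching.
3. Place about 16 embryos per dose and temperature in individual wells, with vehicle controls from each clutch. Score and freeze survivors separately. Take 8–12 per condition, representing normal and abnormal forms.
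4. Freeze-dry each specimen, bead-mill it in 500 µL of 80% isopropanol and centrifuge. Begin with injections of 20 µL for reversed-phase and 4 µL for HILIC, in both polarities.
5. Prepare a reference from pooled spare controls, diluted to one larva equivalent. Every batch needs blanks, about five reference aliquots and a 50–200% dilution series.
6. Retain features with a reference median at least 2.5 times the blank median, a positive dilution slope with R² above 0.64, reference relative standard deviation below 60%, and detection in at least 80% of dilution and biological samples. You may lose over nine tenths of raw features.
7. Divide intensities by the batch reference median, then by the median of same-clutch controls. Using the standard-temperature controls preserves the temperature effect.
8. Label a principal component plot by phenotype, examining later components for treatment patterns. Count raised and lowered features at each dose. If increases dwindle while decreases mount alongside severe delay, suspect general toxicity and interpret a lower dose.

The resulting associations cannot establish whether metabolic changes cause stunting or follow it.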